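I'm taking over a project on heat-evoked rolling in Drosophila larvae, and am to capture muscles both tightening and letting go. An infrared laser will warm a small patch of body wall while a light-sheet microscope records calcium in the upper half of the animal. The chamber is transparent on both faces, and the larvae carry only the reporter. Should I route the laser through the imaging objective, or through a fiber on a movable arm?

The first route locks the direction of the stimulus to my line of sight. If an animal arranges its escape around the point of stimulation, and I can see only half of it, I may be choosing the same half of the behavior every time.

The warm patch would always be on top, where I image. Muscles shorten going into the bend on one side and relax coming out on the other, so I might get plenty of tightening and too little release to describe.

That direction comes from what is known with optogenetics. Larvae roll toward nociceptive input, and activation through the objective yields about 80% contracting views, probably because the closer nociceptors are recruited more strongly. Driving the downstream Goro command neurons yields both views, but would no longer be a heat response. I can only suspect that heat produces a similar bias, and reversal from the opposite side is untested. I'll choose the fiber, alternate heating from above and below, and tally visible phase for each position, separately from rotation direction. Heating from below should give more relaxing views. Until the tally confirms that, I'll schedule six rolls for each relaxation recording I need.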